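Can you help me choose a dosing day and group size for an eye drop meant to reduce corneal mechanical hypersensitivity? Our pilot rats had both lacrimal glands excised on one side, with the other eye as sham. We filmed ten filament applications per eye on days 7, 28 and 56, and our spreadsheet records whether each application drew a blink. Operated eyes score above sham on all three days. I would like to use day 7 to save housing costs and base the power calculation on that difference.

Rescore the pilot before choosing the day. Your spreadsheet may combine blinks during pressure with blinks after the filament lifts. On day 7, excised eyes can have a reduced pressure response, yet blink so often on release that their total exceeds sham. You could end up testing a drug against an increase in pressure sensitivity that is not there.

1. Have a blinded scorer locate the frames where the tip touches and leaves the cornea. Use these actual boundaries, since a fixed interval after contact can include withdrawal.
2. Count closure beginning within contact as a pressure blink, including any that pushes the tip away. Count a new closure just after removal as a release blink. Try half a second for that window, but it is untested, so adjust it on blinded clips until spontaneous blinks rarely intrude.
3. Sort the N valid applications per eye into pressure only, release only, both and neither.
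4. Compute sensitivity as 100 × (pressure only + both) / N, release-only responding as 100 × release only / N, and the combined score as their sum. Tabulate all three by day.
5. Verify that sham eyes respond on roughly half the applications, and compare responses with unstimulated footage of equal duration.
6. Choose the earliest day when the pressure-based score convincingly exceeds sham. Calculate group size from that score's variability and the smallest drug effect worth detecting, and specify it as the primary endpoint.

If day 7 shows lower sensitivity with a higher combined score, record it as reduced pressure responding with increased release blinking. Days 28 and 56 may suit you better, because pressure responses can exceed sham after reinnervation. The evidence for this time course is thin, so your rescored videos should decide.

Compare with epithelial nerve density if tissue is available, treating any link as correlational. Raised capsaicin responses or spontaneous blinking would not justify day 7, as either can accompany a mechanical deficit. Keep reporting release blinks, without assuming that they represent pain or artifact.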